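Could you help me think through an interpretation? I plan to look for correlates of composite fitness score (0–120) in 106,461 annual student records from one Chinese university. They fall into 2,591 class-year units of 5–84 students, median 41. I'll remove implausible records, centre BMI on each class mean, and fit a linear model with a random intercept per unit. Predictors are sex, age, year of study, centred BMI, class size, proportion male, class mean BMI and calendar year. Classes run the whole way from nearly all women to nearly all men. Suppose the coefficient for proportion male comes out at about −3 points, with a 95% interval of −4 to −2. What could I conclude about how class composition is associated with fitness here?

Because your model includes each student's sex, proportion male compares students of the same sex in differently composed classes. Its coefficient spans all-female to all-male, a range your data nearly cover. A few extreme classes are very unlikely to drive it, since scores are bounded, there are 2,591 units, and the random intercept limits the weight of large ones.

You could conclude that students in more male classes score modestly lower, holding your other predictors constant. The difference is about 0.3 points (interval 0.2–0.4) per ten percentage points more men, or nearly 3 points between the extremes. This is an association at this university, and doesn't establish that changing class composition would change fitness.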